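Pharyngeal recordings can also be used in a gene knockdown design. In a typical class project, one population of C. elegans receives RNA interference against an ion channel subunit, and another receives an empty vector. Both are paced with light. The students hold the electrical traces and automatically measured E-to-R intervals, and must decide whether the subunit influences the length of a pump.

Measure through to r, the small spike after R that signals terminal bulb repolarization. The automatic interval ends with the corpus and can overlook a bulb that relaxes late. Score r manually on coded traces, never substituting R, and compare each animal's mean t(r) − t(E). This endpoint reveals lengthening of paced wild-type pumps by nemadipine-A, an L-type channel antagonist. Support is limited and differs among laboratories, so test any verdict of "unchanged" against video, timing the grinder from movement onset to its greatest excursion.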